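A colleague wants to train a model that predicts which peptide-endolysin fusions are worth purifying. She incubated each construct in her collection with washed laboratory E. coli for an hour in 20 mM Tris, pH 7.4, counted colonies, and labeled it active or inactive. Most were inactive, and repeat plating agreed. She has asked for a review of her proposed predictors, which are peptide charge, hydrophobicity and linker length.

Check the labels before choosing predictors. A fusion that fails in Tris at pH 7.4 may kill by several logs in HEPES or slightly more alkaline Tris, so your model could simply learn buffer preference. Repeat plating preserves that error. Retest every construct in 20 mM Tris and HEPES, each at pH 7.4 and 8.0, counting survivors at 0, 1, 3, 6 and 12 hours. Calculate log10(control CFU/treated CFU) against healthy controls matched for buffer, pH and time. Label reproducible rescues conditionally active, and keep the conditions in the training data.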